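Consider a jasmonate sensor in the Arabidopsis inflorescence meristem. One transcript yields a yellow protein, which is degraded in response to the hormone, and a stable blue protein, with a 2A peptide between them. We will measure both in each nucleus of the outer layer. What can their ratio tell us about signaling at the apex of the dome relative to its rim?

At position x, write yellow/blue as R(x) = B(x) × S(x), where B is the ratio without hormone-triggered degradation and S is the fraction surviving it. Reading R as signaling assumes that B is constant. Yet one degron-free reporter's ratio falls at this meristem's center, for unknown reasons, so R alone cannot separate the factors. Therefore map a matched degron-free line under identical conditions. Dividing by that map is unvalidated, since the lines might not share B. Where the control is flat, interpret R directly. Where it falls, require independent evidence of strong signaling.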